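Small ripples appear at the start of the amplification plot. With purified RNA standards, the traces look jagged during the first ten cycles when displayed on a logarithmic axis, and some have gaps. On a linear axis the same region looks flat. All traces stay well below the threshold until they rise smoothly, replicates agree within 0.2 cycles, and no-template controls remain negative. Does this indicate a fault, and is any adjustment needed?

No, this is normal baseline noise, and nothing needs adjusting.

During the first cycles there is too little product to detect. The software subtracts the background fluorescence, leaving tiny values that scatter just above and below zero. A logarithmic axis stretches those small positive values into jagged peaks, and it cannot display zero or negative values at all, which produces the gaps. The linear view shows the same data in proportion, which is why it looks flat.

Your other observations are the ones that matter. The noise stays below the threshold, the curves rise smoothly, replicates agree within 0.2 cycles and the controls are negative, so you can use the Ct values as they are.

Keep your current baseline settings, with the threshold in the straight, parallel part of the curves on the log plot. For a tidier figure, use the linear view or raise the lower limit of the log axis, neither of which changes the results. The baseline would only need another look if a future, very concentrated sample began rising inside the baseline window, in which case you would end the window about two cycles before the rise.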